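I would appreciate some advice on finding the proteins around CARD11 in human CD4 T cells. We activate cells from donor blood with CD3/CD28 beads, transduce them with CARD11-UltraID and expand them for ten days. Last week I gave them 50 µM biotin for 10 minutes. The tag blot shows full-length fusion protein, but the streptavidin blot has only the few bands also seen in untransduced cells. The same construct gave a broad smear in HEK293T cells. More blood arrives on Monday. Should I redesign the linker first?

Keep the linker, and raise the biotin to 500 µM for 16 hours at 37°C. Your fusion labels in a cell line and is expressed in the T cells, which points to the labeling conditions. Expanded primary T cells can need about tenfold more biotin and hours of exposure. Their own carboxylases may compete for it, although that explanation is unproven.

For the next batch, I would do the following.

1. Transduce to about 20% to limit overexpression, then sort the reporter-positive cells.

2. Prepare untransduced cells and a control carrying UltraID on an inert protein, as close to your bait in size as practical. Activate all of them on the same schedule.

3. Expand them in ordinary biotin-containing medium. Withdrawing biotin to clean up the blot can provoke stress and inflammatory responses.

4. Make an aqueous biotin stock. Reaching 500 µM from a 50 mM DMSO stock would leave the cells in 1% solvent overnight.

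5. Run a small pilot of 50 and 500 µM, each for 2 and 16 hours, with a no-addition sample for every population. The evidence for these values is narrow, so this is your check that they suit CARD11.

6. Wash thoroughly before lysis so that free biotin cannot block the beads, and blot with streptavidin.

7. Take the lowest dose and shortest time that clearly exceed the no-addition lane and give a pattern unlike the control fusion. Overnight labeling sums all the neighbors over that period, so favor about 2 hours if timing matters and the signal allows it.

8. Verify that viability, CD69 and cytokine production are unaffected, and then scale up.

9. Analyze total lysates alongside the pulldowns, look for known partners such as BCL10 in stimulated cells, and repeat the screen, because hit lists may agree only modestly.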